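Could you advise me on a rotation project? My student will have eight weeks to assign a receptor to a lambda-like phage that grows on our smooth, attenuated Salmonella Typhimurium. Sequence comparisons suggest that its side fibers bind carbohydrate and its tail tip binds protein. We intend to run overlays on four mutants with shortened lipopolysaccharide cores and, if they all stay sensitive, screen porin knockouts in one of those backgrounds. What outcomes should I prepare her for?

A core cut below the O-antigen attachment point loses its O-antigen too, so each of those overlays tests two changes at once. She could see almost normal plaquing on all four even if the parent needs a missing sugar. Gifsy-1 behaves that way on Typhimurium, because losing O-antigen opens a route through OmpC that bypasses the branch galactose. Your phage might too, so I would plan as follows.

1. Start with a waaB deletion in the smooth parent to remove that galactose. Check for retained O-antigen by silver stain, and complement.
2. Build a complete-core rough control by deleting O-antigen synthesis genes.
3. Run overlays and adsorption assays on every strain, including sensitive ones.
4. Make each porin knockout in smooth and rough cells.

A resistant rough control would direct her to O-antigen. If everything plaques, poor adsorption to truncations calls for lipopolysaccharide competition on smooth cells, while normal adsorption calls for wild-type protein knockouts, with main-chain sugars left unresolved. If waaB resists while the truncations plaque, have her spend the remaining weeks mapping in smooth cells.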